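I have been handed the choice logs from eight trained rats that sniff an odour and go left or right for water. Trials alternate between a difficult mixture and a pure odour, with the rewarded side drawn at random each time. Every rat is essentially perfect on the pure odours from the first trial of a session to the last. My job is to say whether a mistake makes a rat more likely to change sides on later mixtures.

Errors in trained rats come from hard stimuli or from spells of ignoring the stimulus and favouring one port. Such spells can make pooled data show repetition when engaged rats actually switch, and I would then separate the trials with a latent-state model. But a rat stuck on one port would miss half the pure odours, and mine pass that check every second trial. These are perceptual errors. I will fit the ordinary pooled logistic regression for each rat, using stimulus, session bias, and past rewarded and unrewarded choices.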